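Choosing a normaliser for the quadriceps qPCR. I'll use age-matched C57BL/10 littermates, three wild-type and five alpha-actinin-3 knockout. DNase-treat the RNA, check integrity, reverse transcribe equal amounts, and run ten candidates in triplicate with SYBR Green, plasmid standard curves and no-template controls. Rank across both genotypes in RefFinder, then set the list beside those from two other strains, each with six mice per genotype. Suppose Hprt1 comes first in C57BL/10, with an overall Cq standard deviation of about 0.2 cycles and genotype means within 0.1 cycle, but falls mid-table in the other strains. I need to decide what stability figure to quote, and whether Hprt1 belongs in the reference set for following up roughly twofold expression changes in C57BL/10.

My first thought is that Hprt1 won a ten-way contest in only eight mice, so its apparent stability probably includes some luck. Its middling position in the larger groups could reflect strain differences or simply a return to its usual performance. RefFinder ranks are relative, though, and mid-table among good candidates can still be very stable. I care more about the variation in cycles.

How optimistic could 0.2 be? With eight animals, a conventional 95% interval for that standard deviation is roughly 0.13 to 0.41 cycles, and selecting the winner makes me lean towards the upper part. A twofold change is a full cycle. Even a true standard deviation of 0.3 to 0.4 would add manageable noise, especially once averaged with other references.

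A hidden genotype effect would matter more, because it would bias every comparison, and there are only three wild types. The standard error of the difference is about 0.2 times the square root of one third plus one fifth, or 0.15 cycles, giving a 95% margin of roughly 0.35. With an observed difference within 0.1, a shift of around 1.3-fold remains possible, but one large enough to create or erase a twofold change is very unlikely. Since equal amounts of RNA were reverse transcribed, the steady raw Cq also supports stability independently of the ranking.

I would include Hprt1 in the C57BL/10 reference set, using its geometric mean with one or two other stable candidates from different pathways. I would quote the observed Cq standard deviation of about 0.2 cycles and genotype difference of no more than 0.1 cycle, stating that these come from the three wild-type and five knockout mice used to select it from ten genes. I would expect slightly more scatter in the follow-up animals and would not claim that it is uniquely best in this strain, but it is adequate for roughly twofold changes.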